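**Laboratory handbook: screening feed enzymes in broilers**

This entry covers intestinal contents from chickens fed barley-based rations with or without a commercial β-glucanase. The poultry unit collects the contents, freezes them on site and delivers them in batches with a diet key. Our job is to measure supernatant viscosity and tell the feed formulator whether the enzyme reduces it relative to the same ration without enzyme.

Never judge an enzyme from thawed, unheated samples alone. Freezing can suppress nearly all the viscosity due to barley β-glucan, so birds with and without enzyme may look alike even when the product works.

1. **Thaw, stir and retain some whole contents.** The retained material is needed for step 7.
2. **Centrifuge at 12,000 × g for 10 minutes and halve the supernatant.** Paired portions reveal what heating changes.
3. **Hold one half at 80°C for 10 minutes in a sealed tube, then mix and cool it.** This is the critical step, and it probably returns aggregated polymer to solution. Sealing prevents evaporation. Leave the second half unheated.
4. **Process every group alike, including controls.** Heat can roughly double viscosity even without added β-glucan, so unequal handling creates false differences.
5. **Measure both halves at 20°C and 129 s⁻¹.** Viscosity depends on both settings. Select cones that allow for heated portions being over a hundred times thicker.
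6. **Record both results and compare the heated ones.** Within a ration, the effect equals heated viscosity with enzyme minus heated viscosity without it. A negative value indicates thinning. Log-transform for statistics because values range widely.
7. **Pilot the order before the first batch, then fix it.** Compare heating whole contents with heating supernatant. An early spin may discard aggregates, while early heat may extract polymer that the bird never dissolved.
8. **Add lichenase to a heated, cooled aliquot from the enzyme-free group.** A marked fall points to β-glucan rather than starch or protein.
9. **Follow a few fresh samples through freezing when possible.** Dividing each stored result, heated and unheated, by the fresh result estimates recovery.

Support for heating is limited and comes from pigs, and steps 7 to 9 are untested precautions, so verify performance in broiler material. Describe results as recoverable thickening capacity of the supernatant, which leaves out insoluble particles. Request fresh contents and measure them unheated when viscosity in the bird is required.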